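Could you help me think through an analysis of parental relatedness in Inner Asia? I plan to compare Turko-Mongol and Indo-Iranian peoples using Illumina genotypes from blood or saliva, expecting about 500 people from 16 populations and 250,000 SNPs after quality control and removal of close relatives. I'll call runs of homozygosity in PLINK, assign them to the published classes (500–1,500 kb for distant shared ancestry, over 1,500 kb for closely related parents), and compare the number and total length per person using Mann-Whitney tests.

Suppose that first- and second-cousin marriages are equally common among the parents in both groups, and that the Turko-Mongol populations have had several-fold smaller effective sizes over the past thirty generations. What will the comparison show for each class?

Starting with the samples, saliva brings bacterial DNA that can lower call quality and break up runs. After quality control, and with PLINK tolerating occasional heterozygous calls, that should be minor. The array also filters by length: at roughly one SNP per 12 kb, a 500 kb run holds only about 40 markers. PLINK's defaults of 100 SNPs and 1,000 kb would discard much of your shorter class, so adjust both, along with the scanning window.

The step that changes the interpretation is labelling everything over 1,500 kb as close parental relatedness. An ancestor g generations back leaves runs averaging about 100/(2g) centimorgans. At roughly 1 Mb per centimorgan, that means 5 Mb at ten generations and 1.7 Mb at thirty. A several-fold smaller population over that period produces several-fold more such runs, with most of their total length above your cut-off. For illustration, effective sizes of 1,000 and 5,000 give roughly 1.5% and 0.3% autozygosity, a gap of about 35 Mb per person. That approaches the contribution of having second-cousin parents, and it shifts nearly everyone's rank.

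Expect the Turko-Mongol group to show a greater number and total length in both classes, probably more modestly in the shorter one, where older ancestry also contributes. The long-class excess would look like more cousin marriage even though the rates are equal. To assess that separately, examine runs above roughly 10–20 Mb, where the groups should be much closer, and compare each person's autozygosity with haplotype sharing between individuals from the same population.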